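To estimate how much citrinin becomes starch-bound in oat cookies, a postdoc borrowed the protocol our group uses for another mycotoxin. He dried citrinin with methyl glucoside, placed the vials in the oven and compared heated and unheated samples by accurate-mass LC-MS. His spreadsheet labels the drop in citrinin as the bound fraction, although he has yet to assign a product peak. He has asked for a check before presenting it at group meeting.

That column should be relabelled as citrinin lost. Methyl glucoside works for some mycotoxins, but it can degrade this one while forming scarcely any identifiable conjugate. Neither the decline nor the lack of products tells him whether starch binds it.

He needs the polymer in the vial. Triplicates containing 100 mg soluble starch, 100 µL water and 200 µg citrinin should dry overnight and spend an hour open at 140 °C. Adding 2 mL water and 100 µL heat-stable α-amylase for 30 minutes at 95 °C then cuts the chains into measurable pieces. After acetonitrile precipitation and centrifugation, he can dilute and inject with positive electrospray.

His mass list must allow for decarboxylation on top of condensation, because very little intact ester is seen. The targets are 369.1544, 531.2072 and, more tentatively, 693.2600, carrying one, two and three glucose units.

A credible peak agrees within 5 ppm, precedes citrinin, is more than double the digested starch blank and is missing when citrinin is heated by itself. Even then, the structure remains unconfirmed, and any amount calculated from a citrinin curve is only semiquantitative.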